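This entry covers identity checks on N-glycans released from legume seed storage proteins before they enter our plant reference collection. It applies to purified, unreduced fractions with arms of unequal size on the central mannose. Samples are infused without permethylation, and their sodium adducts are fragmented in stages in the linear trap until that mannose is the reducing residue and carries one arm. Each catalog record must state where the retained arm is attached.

A hurried call from the tallest peak can catalog a 6-arm as a 3-arm.

1. Log the last cleavage, because 1→6 losses of 60, 90 and 120 Da run about 5:3.5:1 after core removal but 4:6:1 after 3-arm removal.
2. Enter 1→3 only when 90 is at least five times each other loss, since a smaller lead can come from pure 1→6.
3. Repeat in the opposite order, because switching between those patterns supports 1→6.
4. Run a known glycan both ways, since the ratios have had little validation across samples or instruments.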